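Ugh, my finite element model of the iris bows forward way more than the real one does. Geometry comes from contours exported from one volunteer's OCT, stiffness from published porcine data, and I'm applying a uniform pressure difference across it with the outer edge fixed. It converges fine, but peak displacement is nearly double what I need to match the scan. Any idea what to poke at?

I'd poke at the starting geometry first. The scanned iris is already bowed by pressure, so if you use those contours as the unloaded shape, you're applying the load twice.

1. Recover the unloaded shape. Apply the pressure, subtract the mismatch with the scan from your starting coordinates, and repeat until the loaded model matches. For a quick test, start from a flattened iris and see whether most of the excess disappears.
2. Revisit pressure and stiffness together. In a linear model, displacement scales with their ratio, and a factor of two is well within the uncertainty of either porcine stiffness or the assumed pressure. One scan can't identify both, so fix one and fit the other.
3. Check the pupil margin. The real iris has lens support and sphincter tone, so a free, passive edge can lift too far. Add sphincter tension and lens contact, and let the pressure difference fall to zero at the margin.
4. Confirm that geometric nonlinearity is on, since stretching stiffens a bowing sheet, and that the contours were corrected for corneal refraction. If they were drawn automatically, check them against the scan and retrace where needed. They can clip the root, pupil margin or back surface, changing the thickness and span that govern bending.

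Overlay the full profiles to choose between these. The right shape with the wrong amplitude suggests preload or the pressure-to-stiffness ratio, whereas excess lift at the pupil suggests missing tone. If you end up calibrating, validate against a second scan under different lighting.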